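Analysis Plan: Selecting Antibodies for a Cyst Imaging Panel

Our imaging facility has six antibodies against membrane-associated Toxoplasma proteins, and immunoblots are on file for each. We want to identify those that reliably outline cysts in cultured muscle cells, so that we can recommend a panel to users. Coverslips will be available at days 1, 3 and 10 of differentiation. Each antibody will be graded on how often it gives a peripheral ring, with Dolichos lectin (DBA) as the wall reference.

Grades will be assigned separately for each age and permeabilization condition. Screening in one standard buffer could reject a good antibody because its target has washed away. GRA5 illustrates the risk: it becomes more extractable as cysts mature, and even 0.01% saponin in the staining solutions can make it seem to have moved into the matrix. Brief exposure protects it, but DBA then misses walls aged 1 to 3 days, leaving us without our reference.

1. Prepare three coverslips per antibody and age, including a GRA5 control. Fix with 4% paraformaldehyde for 10 minutes and quench with 0.1 M glycine.
2. Give coverslip A one 10-minute incubation in 0.01% saponin. Rinse, then use detergent-free block, antibodies, lectin and washes. This coverslip determines the main grade.
3. Block B in 0.01% saponin for 30 minutes at room temperature and keep saponin in all staining solutions. It provides the day-3 wall reference.
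4. Process C like B, using 0.2% Triton X-100. It provides the day-1 reference and an extraction control, so weak rings here will not disqualify an antibody.
5. Search by transmitted light and confirm cysts with a bradyzoite marker. Compute the ring frequency as cysts with a ring divided by all cysts photographed.
6. Wherever DBA labels, mask the broadest plane, measure successive one-pixel shells, remove background and set each channel's maximum to one. Accept peaks on or immediately outside the DBA peak as peripheral, without distinguishing wall from membrane.

An antibody that gives rings on A but loses them on B will be listed as requiring detergent-free staining, with extraction the likely cause. Some targets, such as GRA7, tolerate both. Interior staining will go ungraded because displacement and access both affect it.

These conditions come from limited work with one strain in fibroblasts. We will check them in muscle cells on days 1 and 10 for every antibody before completing the screen.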